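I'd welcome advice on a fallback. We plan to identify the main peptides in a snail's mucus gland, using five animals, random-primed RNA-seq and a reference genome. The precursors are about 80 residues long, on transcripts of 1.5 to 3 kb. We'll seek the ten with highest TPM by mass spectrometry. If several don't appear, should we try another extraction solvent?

First consider that your score covers far more than the part you care about. When several sources feed one number, crediting it all to one exaggerates that source. Microbiologists meet this when they infer benzene breakdown from nitrite: in heavily diluted cultures nitrite can appear before any benzene is used, probably because other microbes are consuming vitamins.

Your extra source would be reads from untranslated RNA, which could send you hunting for peptides that are hardly made. In ants, some short-peptide genes have most of their reads in a long 3′ UTR, for reasons unknown. In snails this is only a suspicion, but your existing data can test it.

Align to the genome, verify each coding region's boundaries, and rank by bases aligned within it divided by its length. Then view coverage for the missing candidates. Deep UTRs beside nearly bare coding regions would justify replacing them with the new leaders. If their mature peptide regions are well covered, move on to extraction.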